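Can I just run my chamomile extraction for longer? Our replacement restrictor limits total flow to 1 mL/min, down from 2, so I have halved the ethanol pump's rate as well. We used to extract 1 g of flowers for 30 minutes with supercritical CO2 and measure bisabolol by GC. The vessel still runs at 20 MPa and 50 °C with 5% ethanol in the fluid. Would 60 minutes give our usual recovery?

Best answer: Match the solvent passed per gram, which is flow × time / plant mass. You used 60 mL/g before, so yes, run for 60 minutes.

Extra time can fail when a lower modifier percentage or a different temperature weakens the fluid and lowers the yield plateau, though reports on that are mixed. Your composition, pressure and temperature are unchanged, so the same plateau applies. Slower flow also gives the solute longer to diffuse out. Go ahead, and check the first result against your usual recovery.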